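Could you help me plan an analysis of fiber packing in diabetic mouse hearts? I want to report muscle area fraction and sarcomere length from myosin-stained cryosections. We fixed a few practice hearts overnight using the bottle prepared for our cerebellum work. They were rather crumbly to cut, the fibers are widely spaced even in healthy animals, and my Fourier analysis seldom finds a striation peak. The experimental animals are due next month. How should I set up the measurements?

These images arise from antibodies binding to tissue that the fixative has already altered, so both the gaps and the stripes depend on preparation. Check whether your cerebellum bottle holds 9% glyoxal/8% acetic acid. In heart, that mixture causes brittleness, erases sarcomere staining and can shrink fiber area by roughly a third. Your analysis could report that shrinkage as disease.

1. Make plain 3% glyoxal from 6 mL of 40% stock and 74 mL PBS. Omit ethanol and all acid, since even small amounts of acid can harm cardiac staining.
2. Perfuse spare healthy hearts with PBS and then this solution. Fix overnight at 4°C, wash, and pass through 15% and 30% sucrose for a night apiece.
3. Run short and overnight paraformaldehyde controls alongside, because this recipe has had little testing.
4. Inspect eosin sections for widened gaps. Myosin should form stripes, and a membrane outline suggests artifact.
5. When those checks pass, process all animals identically, arresting hearts in the same relaxed state. Calculate fiber area divided by myocardial area, and take sarcomere length as the reciprocal of the fundamental spatial frequency along longitudinal fibers.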